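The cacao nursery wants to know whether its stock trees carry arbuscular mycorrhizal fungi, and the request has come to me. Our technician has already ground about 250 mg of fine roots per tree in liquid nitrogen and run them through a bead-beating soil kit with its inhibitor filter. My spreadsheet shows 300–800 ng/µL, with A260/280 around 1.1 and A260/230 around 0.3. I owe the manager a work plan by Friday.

A hurried report would call these extracts unusable and request new roots, without anyone having tested whether they amplify. The ratios tell me that something besides DNA absorbs ultraviolet light. They cannot tell me whether it inhibits Taq after dilution. These preps have had inhibitor removal, and my target is short and present in many copies, so bands are quite plausible. The PCR comes first.

1. I will dilute each extract to a nominal 20 ng/µL, using its reading divided by 20 as the factor. A tube reading 500 needs 2 µL in 48 µL of water. The true concentration will probably be lower, but I need little template.
2. I will use 2 µL in a 25 µL Taq reaction with 1 µM each of AMV4.5NF and AMDGR, and include positive and no-template controls.
3. I will run 35 cycles of 95 °C for 45 seconds, 58 °C for 45 seconds and 72 °C for 60 seconds.
4. I will accept any extract giving a distinct band near 300 bp, provided the no-template lane is blank. Faint, much smaller products are probably primer dimers.
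5. I will repeat failures with both more and less template, and spike a separate reaction with amplifiable DNA. If the spike fails too, I have inhibition. If it works, there may simply be too little target.
6. I will sequence representative bands to confirm their identity.

Changing to CTAB is no safe remedy, because such preps can have slightly better ratios and still give nothing. Predigestion with proteinase K and β-mercaptoethanol can improve the ratios, but it roughly doubles extraction time and has not been shown to improve detection.

The evidence behind my expectation is thin and comes from coffee, so this first gel is my check for cacao. Success would not establish suitability for quantitative PCR, long amplicons or community sequencing, and a blank lane could still hide weak colonisation.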